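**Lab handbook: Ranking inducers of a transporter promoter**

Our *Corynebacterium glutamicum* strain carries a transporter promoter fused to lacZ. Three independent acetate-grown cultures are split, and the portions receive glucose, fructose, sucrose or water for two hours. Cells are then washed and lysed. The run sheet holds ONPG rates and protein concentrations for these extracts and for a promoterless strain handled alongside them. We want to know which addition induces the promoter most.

1. Read the list of additions first. Oxidants such as peroxides can inactivate β-galactosidase or impair its translation, understating induction unequally and making mRNA the proper basis for ranking. This run uses ordinary sugars, which do not damage the enzyme, so the usual activity ratio is appropriate.
2. Confirm that each ONPG rate comes from the linear part of the reaction, because a saturated reading understates an active sample.
3. Divide each rate by the amount of protein assayed, since the cultures may grow and lyse differently.
4. Subtract the specific activity of the matching promoterless sample. This removes signal that the promoter did not produce.
5. Divide each corrected value by that of the water portion from the same culture. Pairing them limits the effect of variation between starting cultures.
6. Rank the sugars by mean fold induction, showing all three replicates so that readers can judge close results. State the two-hour exposure, because enzyme made beforehand persists and compresses early fold changes.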